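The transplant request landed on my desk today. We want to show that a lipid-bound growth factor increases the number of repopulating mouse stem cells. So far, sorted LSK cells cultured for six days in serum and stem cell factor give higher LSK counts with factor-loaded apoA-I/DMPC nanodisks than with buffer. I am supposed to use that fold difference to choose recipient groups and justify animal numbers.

First I must add empty-disk cultures, because the carrier alone can lift both total and LSK counts. If I plan around loaded versus buffer, I may overestimate the factor's effect and request too few mice to detect its real contribution.

I cannot argue that HDL would only suppress growth. That idea comes mostly from animals with disturbed cholesterol handling and from LDL-treated cultures. A flat β-catenin blot would not clear the disks either, since they can expand cells without that signal. The evidence is from a single laboratory, so I will measure their share here.

Each sort gets buffer, empty and loaded wells, with disk composition, lipid and apoA-I doses, detergent and feeds matched. Viable count times LSK fraction gives LSK yield. Empty/buffer estimates the carrier effect, and loaded/empty, paired across sorts, becomes my provisional planning figure.

All three conditions then get recipients, dosed by equal starting-cell equivalents. Surface markers cannot promise engraftment, so our claim will rest on loaded versus empty in the transplant itself.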